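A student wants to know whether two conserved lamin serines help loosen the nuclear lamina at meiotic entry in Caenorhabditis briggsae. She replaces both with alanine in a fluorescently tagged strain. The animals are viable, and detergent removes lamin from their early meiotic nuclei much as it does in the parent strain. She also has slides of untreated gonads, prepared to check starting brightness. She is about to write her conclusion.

Question 1. Can she conclude that the serines are dispensable?

She cannot yet. Phosphorylation at the remaining sites might let detergent remove lamin without supporting its normal movement from rim to interior. Viability does not exclude that defect either. Her untreated gonads can reveal it, so they should provide a principal measurement.

Question 2. How should she carry out the full test?

She needs the parent, the mutant, and a candidate resistant control, such as animals lacking CHK-2 activity. All should carry the same tag and be prepared with and without detergent.

In untreated gonads, she identifies mitotic nuclei and crescent-shaped transition-zone nuclei. She takes single equatorial confocal sections, exposing until the interior exceeds background, and avoids projections because they blend rim into interior. Mean intensities give Q = (rim − background)/(interior − background) for each nucleus. Each gonad then yields D = mean transition-zone Q/mean mitotic Q. She compares D between genotypes with gonads as replicates, choosing their number from pilot variance.

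For extraction, she gives dissected gonads five minutes in 0.5% Triton X-100 in PBS and ten minutes in 2% formaldehyde, washes them, and images within a day. She expresses meiotic rim intensity as a percentage of mitotic rim intensity in the same gonad. The parent should lose signal at meiotic entry and regain resistance by mid-pachytene, while the resistant control should keep its signal.

Question 3. What would the outcomes mean?

The approach rests on a few C. elegans mutants and has no fixed cutoff, so she must first confirm that her parent strain gives D below 1. If mutant D rises toward 1 despite normal extraction, the serines contribute, probably with other sites. A rise accompanied by resistance would mean strong impairment. If both readouts are normal, she reports no detectable effect and tries larger site combinations. None of these outcomes measures stiffness or proves that the serines are phosphorylated.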